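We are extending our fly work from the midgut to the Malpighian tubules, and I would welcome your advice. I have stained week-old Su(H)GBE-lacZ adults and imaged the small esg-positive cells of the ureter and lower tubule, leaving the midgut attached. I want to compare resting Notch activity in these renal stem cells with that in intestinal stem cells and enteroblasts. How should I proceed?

Your midgut reference needs a different reporter. Su(H)GBE-lacZ overlooks the modest Notch activity of intestinal stem cells, so a blank renal cell would also be inconclusive. E(spl)mβ-lacZ generally picks up that activity, with enteroblasts staining far more intensely. Its performance in tubules needs separate validation.

Dissect both organs from mβ flies, reporter-free flies and mβ flies expressing Notch RNAi. Restrict knockdown to adults with esg-Gal4 and temperature-sensitive Gal80, shifting from 18°C to 29°C for at most a week. Keep temperatures and reporter dosage matched.

Stain for β-galactosidase, Delta and DNA, and identify cells independently of lacZ. Image for the dimmest population, with a cross-calibrated shorter exposure for anything saturated. From each eroded three-dimensional mask's mean, subtract the reporter-free median for that organ and cell type, then plot every value.

Knockdown should abolish the intestinal stem cell signal, and normal stem cells should show it even away from bright enteroblasts. Apply the same tests in tubules. Even if they pass, keep the comparison between organs qualitative.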